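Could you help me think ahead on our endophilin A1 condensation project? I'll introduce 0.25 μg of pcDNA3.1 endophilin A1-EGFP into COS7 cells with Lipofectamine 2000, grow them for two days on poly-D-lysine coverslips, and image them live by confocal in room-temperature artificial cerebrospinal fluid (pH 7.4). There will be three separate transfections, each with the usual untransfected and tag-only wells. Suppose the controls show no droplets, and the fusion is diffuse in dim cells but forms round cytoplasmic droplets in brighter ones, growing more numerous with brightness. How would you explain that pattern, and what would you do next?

A brightness threshold is what you would expect if endophilin stays dissolved until it passes a saturation concentration, with the excess entering droplets. I did wonder about EGFP's weak self-association, but its dissociation constant is roughly 100 μM, probably well above most cytoplasmic levels here, and your tag-only cells stay diffuse. On a dimeric protein it could nudge the threshold, but it is unlikely to create the behaviour.

Endophilin also binds membranes, so the spots could be coated vesicles or tubule clusters. Round cytoplasmic bodies appearing above a threshold fit condensation better, although membranes might nucleate them. Cooling to room temperature could likewise shift the threshold, which matters mainly when extrapolating to neurons.

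I would read this as concentration-dependent condensation of endophilin A1, most likely liquid–liquid phase separation. Next, test liquidity by looking for droplets that fuse and round up, and for recovery after photobleaching. Plot droplet abundance against cell intensity to estimate the threshold, comparing tag-only cells at matched brightness. Then image at 37 °C with a membrane marker, and ask whether condensates form at synapses at near-endogenous expression.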